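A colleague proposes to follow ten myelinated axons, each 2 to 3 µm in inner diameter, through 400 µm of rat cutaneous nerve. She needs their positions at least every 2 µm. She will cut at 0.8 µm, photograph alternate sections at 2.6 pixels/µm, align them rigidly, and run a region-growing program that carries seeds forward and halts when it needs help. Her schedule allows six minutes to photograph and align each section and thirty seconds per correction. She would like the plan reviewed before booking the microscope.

Photograph alternate sections, as proposed. The time saved on images far exceeds the time added in corrections.

Leaving sections out is a false economy when small axons like these are traced from images that already exist or cost little to obtain. Each step fails so much more often that the shorter stack needs more help in total, about a third more at 1.6 µm than at 0.8 µm. She will pay that penalty too. However, each of her images costs six minutes and serves only ten axons, and the budget turns on that.

First, count the images. A 400 µm length takes about 500 at 0.8 µm spacing and 250 at 1.6 µm. At six minutes apiece, these come to 50 hours and 25 hours.

Next, estimate the corrections. With all sections included, a reasonable allowance is one halt per axon in twenty images, giving 10 × 500 / 20 = 250 halts, or a little over two hours. Adding a third for alternate sections gives roughly 330 halts, or a little under three hours.

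Then add the two costs. The complete series would take about 52 hours and her plan about 28. Even if corrections took several times as long as she allows, her plan would win comfortably. Going further, to every third section, would put the positions 2.4 µm apart and miss her requirement.

Finally, leave time to look through the finished paths, as she should at any spacing. The program can jump to a neighboring axon, or fill a pale gap between sheaths, without halting, so a quiet run does not establish that a path is right.

Her choice trades less than an hour of extra correcting for 25 hours less photography and alignment. She should book the microscope and proceed at 1.6 µm.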